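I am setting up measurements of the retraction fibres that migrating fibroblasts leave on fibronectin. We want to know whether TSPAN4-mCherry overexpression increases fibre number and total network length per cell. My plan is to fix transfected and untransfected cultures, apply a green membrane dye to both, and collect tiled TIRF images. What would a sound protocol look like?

Retraction fibres form as a moving cell draws out thin membrane strands from sites still attached to the surface. Your images will contain only the strands that survive fixation and carry enough label to be seen.

Both conditions deserve testing. In fixed cells overexpressing M6a, DiI labels induced tubules incompletely. With a different overexpressed membrane protein, 4% paraformaldehyde removes roughly half the filopodia in at least one cell line. Your fibres may behave differently, but treating both cultures identically does not guarantee equal losses.

1. Make mCherry your default tracing channel. Give the controls an mCherry membrane marker that does not induce protrusions, and match expression and surface delivery.
2. On gridded glass dishes, image about 5–10 live cells per group. Expose for the fibres, even if the cell bodies saturate, and take several frames to see how much they normally change.
3. Fix in 4% paraformaldehyde for 30–60 minutes. Add any antibodies only afterwards.
4. If you still need a shared green stain, try NBD-C6-sphingomyelin at 5 µM in PBS for 1–3 hours at room temperature. It reaches the ends of M6a tubules without being strongly concentrated there, but you will have to establish whether it measures your fibres accurately.
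5. Find the same cells and image them again. Trace every channel independently, repeating some tracings to estimate your error.
6. Compare dye with fixed mCherry. Abandon the dye if it skips tagged fibres or their ends.
7. Compare fixed mCherry with live mCherry in each group. Do this even if the dye agrees perfectly, because a destroyed fibre is absent from both fixed channels.

If number or length drops in either group by more than tracing error and normal change between frames, acquire both groups live with short exposures and low power. If both hold steady, collect your tiled mCherry images from fixed dishes.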